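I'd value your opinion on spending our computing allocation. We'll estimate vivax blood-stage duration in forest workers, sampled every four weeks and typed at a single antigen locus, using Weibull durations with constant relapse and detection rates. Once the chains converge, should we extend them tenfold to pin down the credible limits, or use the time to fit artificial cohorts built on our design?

Consider what your observations leave undecided: a repeated signal may be one event or several. Where rival histories produce matching data, a method can consistently choose wrongly, and more computation just describes that choice more precisely.

Your repeated signal is an allele that relapses can share. This class of model happens to favor several short infections over one long one, so both duration and time to relapse come out low. Longer chains would give you very stable limits around a probably shortened mean.

Choose the artificial cohorts. Cover a range of shapes, detectabilities and relapse rates, with durations extending to several times your estimate, and keep the priors fixed when refitting. Every true duration that reproduces your result remains a candidate. Unless the long ones come back accurately, publish your mean as a probable lower bound.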